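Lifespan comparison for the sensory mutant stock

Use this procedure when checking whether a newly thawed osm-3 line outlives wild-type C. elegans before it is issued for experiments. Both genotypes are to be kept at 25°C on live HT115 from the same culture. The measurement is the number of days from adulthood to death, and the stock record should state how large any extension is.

1. Identify what differs between the groups, because this guides the test. When fertile wild-type worms on HT115 are compared with those on OP50 at 25°C, the difference is concentrated in early deaths. Logrank can miss it, so we prespecify generalized Wilcoxon for that work. Here everyone eats HT115 and only genotype varies. Logrank is the more sensitive test for this osm-3 comparison.

2. Synchronize both lines and start them together on one batch of plates, so that handling differences do not masquerade as genotype effects.

3. Score daily until the last animal dies, since late deaths carry information too. Censor lost worms at their last observation so that their known survival still counts.

4. Plot Kaplan-Meier curves and note each mean and the age at 75% mortality, which lets later users compare thaws.

5. Give a confidence interval for the difference in means, because a p-value does not measure the extension.

6. Run the standard logrank test as the primary analysis and file it with the stock record.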